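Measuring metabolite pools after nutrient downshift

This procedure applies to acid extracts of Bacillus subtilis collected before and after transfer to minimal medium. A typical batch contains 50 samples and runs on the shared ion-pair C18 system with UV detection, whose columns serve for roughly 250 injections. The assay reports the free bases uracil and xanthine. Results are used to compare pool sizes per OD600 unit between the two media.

1. Check the target list, because it determines column care. Phosphate-rich ppGpp can split early in a column's life, probably from trapped metals, and calls for routine EDTA washing. Uracil and xanthine lack phosphates, so normal care applies.
2. Equilibrate and inject standards to establish retention and response.
3. Randomize the extracts and intersperse check standards, so that ordinary drift cannot mimic a treatment effect.
4. Convert areas to amounts and divide by the OD600 units injected to account for biomass.
5. Finish with the usual solvent wash to remove retained organic material.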